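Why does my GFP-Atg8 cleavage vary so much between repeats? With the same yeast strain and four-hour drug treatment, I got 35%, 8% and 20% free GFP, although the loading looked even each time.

My best bet is that the cultures were in different states when you added the drug. Autophagy is sensitive to density and nutrient history, which even loading won't reveal. Start from a fresh plate, keep cells in log phase for at least four doublings, and treat at the same OD600, around 0.5, with identical medium, volume and shaking.

Next, suspect the blot. Saturated bands or small GFP passing through the membrane can shift the ratio considerably. Use 0.2 µm membrane and unsaturated exposures, and calculate free GFP over free plus full-length within each lane.

Drug potency and harvesting can also drift. Use single-use drug aliquots, and put cells straight into cold 10% TCA, since washing in water can starve them and proteolysis can continue in lysates. If GFP-Atg8 is on a plasmid, maintain selection or integrate it.

The quickest test is to rerun your three existing samples on one gel at two loadings. If they converge, blotting was the problem. If they still differ, treat three independent cultures on one day, with untreated and rapamycin (200 ng/ml) controls. Variable rapamycin responses implicate cultures or preparation, while variation with only your drug implicates its dosing.

If scatter remains, sample at two, four and six hours and try neighbouring doses, as you may be on a steep part of the response.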